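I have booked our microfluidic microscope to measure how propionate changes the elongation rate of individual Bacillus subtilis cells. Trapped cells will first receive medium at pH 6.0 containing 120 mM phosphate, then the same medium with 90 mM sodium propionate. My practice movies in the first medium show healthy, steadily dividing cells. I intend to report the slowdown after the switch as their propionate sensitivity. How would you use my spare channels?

Use them to repeat the switch with 0, 10, 50 and 120 mM added phosphate buffer, keeping nutritional phosphate constant. Healthy cells before the switch cannot tell you whether the buffer amplifies propionate's effect afterward.

At each level, include a propionate-free switch, use three independent cultures, and check inlet and outlet pH. Divide the propionate elongation rate by its matching control. If those ratios differ, report them separately. Favor the lowest buffer level that keeps pH steady. Evidence for this interaction is narrow and comes from turbidity, so these channels will show whether it affects your cells.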